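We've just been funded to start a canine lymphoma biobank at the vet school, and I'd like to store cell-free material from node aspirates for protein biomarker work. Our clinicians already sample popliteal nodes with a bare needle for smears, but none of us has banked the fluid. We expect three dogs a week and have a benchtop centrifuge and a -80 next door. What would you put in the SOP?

I'd bank a needle rinse in a fixed volume, spun promptly and frozen in small aliquots. An aspirate yields very little fluid, so consistent collection matters most.

Let the clinicians make their diagnostic smears first, then take two dedicated passes from the same node with a 22 gauge needle, without suction and with a set number of redirections. That order may also help recovery, since a second pass can give richer, more consistent protein profiles than the first, even if bloodier. Attach a syringe and rinse each needle three times in the same 500 µL of cold PBS with EDTA-free protease inhibitor, in a low protein binding tube. Use a fresh needle and separate tube per pass and give the clinic prefilled tubes. Choose 250 µL instead if scarce cytokines are the priority, but fix one volume for the bank.

Keep samples on ice and spin within 30 minutes at 400 g for 5 minutes, since lymphoma cells rupture easily. Transfer the supernatant and spin at 2,000 g for 10 minutes, at 4°C if possible. Freeze 50 to 100 µL single-use aliquots at -80°C within an hour. Never freeze before spinning, and avoid BSA or serum, which would spoil total protein assays and mass spectrometry.

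Count the cells and keep them too. A frozen dry pellet suits DNA and clonality testing, while slow freezing in 90% FBS with 10% DMSO, followed by liquid nitrogen storage, suits later flow cytometry. Bank matched EDTA plasma and a blank from each buffer batch. For some dogs, fill an identical needle with blood and process it the same way to show what carryover contributes.

Record the node, its size, pass number (counting smear passes), operator, processing times, color before and after spinning, diagnosis, immunophenotype and treatment, especially prior steroids. Flag bloody samples rather than discarding them, and measure total protein on one aliquot to gauge yield. Get ethical approval and owner consent covering future use, and plan for reactive or normal comparison nodes now, as they accrue slowly.

Treat the first five dogs as a pilot, checking detection, dilution linearity and spike recovery with assays validated for dogs. Compare yield and consistency between passes too, as the best pass is uncertain in canine lymphoma. If signals are too low, reduce the volume or add a pass before locking the SOP.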